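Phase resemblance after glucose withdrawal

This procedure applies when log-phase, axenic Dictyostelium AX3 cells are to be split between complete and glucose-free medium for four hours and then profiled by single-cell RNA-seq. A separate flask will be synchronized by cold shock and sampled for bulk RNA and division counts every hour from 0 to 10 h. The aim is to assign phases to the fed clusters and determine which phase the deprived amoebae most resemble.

1. Provisionally assign 5–7 h to late G2/M/S and about 3 h to growth. The tight first division at 2–3 h is tempting, but it can be a poor M/S reference for unsynchronized cells. Their cytokinesis markers are enriched for genes peaking ahead of the second division, which comes near 8 h. Their growth markers match 3 h, when most ribosomal protein genes peak.

2. Graph mitotic genes, ribosomal protein genes and the fed clusters' markers over all hours, alongside division counts. This graph settles the choice of window. Few cytokinesis markers appear to rise at 1 h, but that impression has been neither quantified nor replicated.

3. Sort genes by peak hour and test each cluster's markers in each bin with a hypergeometric test, using genes detected in both datasets as background. The windows are working if the 5–7 h match carries mitosis or cytokinesis annotations and the 3 h match carries translation annotations.

4. Verify the labels against cells staged by a PCNA reporter and time since division. Recovery from cold could contribute to the 3 h peak, so a match there needs independent support.

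5. If individual cells need scores and the graph supports the later window, try genes significantly higher at 5–7 h than at 3 h, excluding the 0–2 h samples. Include this score in step 4, because its accuracy is unknown. The exclusion may cost real M/S genes, as the 1 h bin is also enriched for DNA replication and nuclear division.

6. Compare the deprived clusters with the same bins. Describe any match as a resemblance, since expression alone cannot demonstrate arrest in a phase.

7. Fix the reference before reporting. Similar rises in cytokinesis markers before both divisions make the first run-up acceptable as well. If the rise comes mainly before the second and ribosomal genes peak near the first, report the deprived cells against 5–7 h and 3 h.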